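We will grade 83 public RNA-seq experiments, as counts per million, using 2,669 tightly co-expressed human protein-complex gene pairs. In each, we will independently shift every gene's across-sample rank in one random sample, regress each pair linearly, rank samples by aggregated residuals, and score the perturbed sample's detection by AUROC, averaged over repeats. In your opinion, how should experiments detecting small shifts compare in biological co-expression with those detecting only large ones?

I start with what the score responds to. A perturbed sample stands out when its genes depart from their partners' predictions by more than the usual scatter. Independent shifts break any correlation, whatever caused it, so detecting small shifts tells me that the pairs were tightly correlated without telling me why.

What else could tighten them? Counts per million corrects for depth but leaves composition, degradation and batch effects. If a few abundant transcripts take 20% of one library and 60% of another, every other gene moves twofold together. That rivals the biological variation of many protein-complex genes, which are often stably expressed. Aggregating 2,669 pairs also lets modest shared correlations produce strong detection.

If I imagine no biological co-regulation at all, an experiment with such distortions could still give tight regressions and an excellent AUROC. Conversely, a clean experiment on nearly identical samples could score poorly, because its ranks mostly reflect counting noise. These effects are plausibly large enough to reorder a collection of public datasets.

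So I would not expect experiments detecting small shifts to have reliably stronger biological co-expression, and some top scorers will probably be those with the strongest sample-wide artefacts. I would rerun each experiment with expression-matched random pairs, comparing at shifts small enough that AUROC has not saturated, and check the effect of TMM or median-ratio normalization. A clear advantage for the complex pairs supports specific biological co-expression. If random pairs do about as well, the score mainly reflects global covariation.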